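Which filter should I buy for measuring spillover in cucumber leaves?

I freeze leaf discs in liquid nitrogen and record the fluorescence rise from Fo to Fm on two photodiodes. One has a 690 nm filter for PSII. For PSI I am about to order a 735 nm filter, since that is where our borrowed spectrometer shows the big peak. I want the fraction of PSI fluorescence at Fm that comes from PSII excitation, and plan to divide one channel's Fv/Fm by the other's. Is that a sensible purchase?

Your 735 nm channel will also collect light emitted directly by PSII, and your ratio will count it as spillover. PSII has a long, smooth tail that outlasts the PSI band, so contamination is smallest near 750 nm and grows again further out.

Borrow that spectrometer again before ordering. Give matched leaves 30 minutes of weak far-red light, then freeze replicate discs. Record the Fm spectrum and R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm. Buy the filter where R is lowest. The trough is documented in few species, so trust your own scan.

Even there, a PSII share γ remains. Fit a, b and RI (pure PSI's Fv/Fm) by least squares over 730–780 nm:

γ(λ) = (a + bλ)/Fm(λ)

R(λ) = γ·R690 + (1 − γ)·RI

The fit should reproduce the trough, with RI below every measured R and γ between zero and R/R690. Your fraction is then S = (R/R690 − γ)/(1 − γ). Also report S for γ from 0 to 0.20.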